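Dear Tomas,

An ingredient is easily praised for work done by the bulk material or machinery that comes with it.

A transporter in artificial, negatively charged membranes can stop when calcium is removed from a low-salt buffer, and restart when it returns. That looks like regulation, but it happens even without the protein's calcium sensor. The membranes probably just need doubly charged ions, since magnesium serves equally well.

In fly larvae, the genetic driver that turns on an introduced gene in muscle can itself shrink responses to nerve transmitter. Nobody knows why. Compare with ordinary flies and the gene is blamed, but compare with driver-only flies and the baseline is corrected. Both fields need a control retaining everything except the feature claimed.

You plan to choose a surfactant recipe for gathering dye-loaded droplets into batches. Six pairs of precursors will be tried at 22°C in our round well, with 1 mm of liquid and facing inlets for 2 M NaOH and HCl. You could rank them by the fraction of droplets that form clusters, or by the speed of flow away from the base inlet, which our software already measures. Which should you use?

Your feeds accompany the surfactant as the driver accompanies the gene, and flow speed, like transporter activity, can respond to more than the feature you want. A useless recipe could therefore score well.

What the analogies cannot tell you is which behaviour belongs to which cause. Here, molar feeds can produce paired vortices without surfactant, possibly through buoyancy, while clustering requires surfactant formation. Flow away from the base doesn't establish Marangoni driving.

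Rank by clustering, then. For each recipe, also leave out each precursor in turn, with the same acid, base, depth and feed rate. Record where droplets gather and disperse, and keep two-minute flow averages as a separate result. Credit a recipe only with what it adds over both omissions.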